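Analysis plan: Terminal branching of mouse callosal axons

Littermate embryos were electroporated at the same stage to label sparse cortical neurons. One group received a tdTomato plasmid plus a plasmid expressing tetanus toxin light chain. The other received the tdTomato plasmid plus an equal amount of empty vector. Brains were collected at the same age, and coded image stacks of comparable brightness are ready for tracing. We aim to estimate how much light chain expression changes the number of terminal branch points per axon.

Choice of reference. A two-group design can understate a branching effect when its reference animals express an inactivated toxin, such as IMPTNT-V in flies. Such a protein may retain some activity or affect growth itself, and a separate reporter-only group is then needed to reveal the shift. Our reference animals received an empty vector, which encodes no light chain of any kind. They already provide the reporter-only baseline, so we will use the standard two-group analysis.

Measurement. A tracer unaware of group identity will count terminal branch points on individually resolved axons within the same target region. Counts will be averaged within each mouse, making the animal the unit of analysis.

Estimation. We will fit a linear model to these averages, with treatment as the predictor and litter as a blocking factor. We will report the light chain group minus the empty vector group, with a 95% confidence interval.

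Interpretation. This difference will be read directly as the total effect of expressing the light chain on terminal branching.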